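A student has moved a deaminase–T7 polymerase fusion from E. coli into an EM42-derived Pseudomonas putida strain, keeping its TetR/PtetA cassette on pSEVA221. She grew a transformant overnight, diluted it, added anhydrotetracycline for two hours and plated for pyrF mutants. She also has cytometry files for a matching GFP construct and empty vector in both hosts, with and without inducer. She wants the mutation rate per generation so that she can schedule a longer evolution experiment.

The rate depends on how long the mutator was active, so derive that interval first.

A cell's fluorescence is background plus promoter output. Empty-vector cells give median E, uninduced cells give U = E + basal output, and induced cells give I = E + full output. Fold induction is therefore

F = (I − E)/(U − E).

Counting only the two induced hours assumes negligible basal output. Yet this cassette, well regulated in E. coli, can be almost fully on in P. putida despite its low copy number. Expect F near one. The evidence is narrow and other labs' results are mixed, with some identically named cassettes inducible, so calculate F from her own files.

If the bright peaks overlap and F is near one, start the clock at plasmid entry. Rare, neutral mutants accumulate to an expected frequency f ≈ μg, giving μ ≈ f/g. Here g includes every generation of colony, overnight and final growth. Using only the induced generations would greatly inflate μ and make the planned experiment too short. Early mutations cause jackpots, so compare several independent transformants and treat the estimate as rough.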